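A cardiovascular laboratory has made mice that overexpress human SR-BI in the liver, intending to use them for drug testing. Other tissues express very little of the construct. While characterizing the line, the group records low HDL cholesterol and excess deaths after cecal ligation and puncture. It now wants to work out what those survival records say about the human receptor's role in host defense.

Assigning the whole survival gap to immunity could count a hormone shortage as an immune defect. Mouse adrenals stock cholesterol from HDL and turn it into corticosterone. A liver that captures more of the supply can leave them almost empty, so genotype has two possible routes to death. Evidence for the adrenal route is narrow, and each link needs checking in this line.

The first link is storage, which plasma HDL cannot establish. Stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five sex-matched mice per group. Counterstain to outline the cortex, include wild-type tissue in every batch, and calculate 100 × droplet area / cortical area.

The second link is output. Partly depleted glands may cope, while inadequate ones may still raise secretion. Therefore compare septic corticosterone between genotypes, with about eight mice each.

The decisive link is survival. Assign both genotypes to steroids or vehicle. Directly after surgery, give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide. Continue at half doses daily for four more days. An added glucocorticoid-only arm tests whether that component suffices.

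For each genotype, define benefit as B = survival with steroids − survival with vehicle. Define the gap as wild-type survival minus transgenic survival. Subtraction gives:

Gap with steroids = gap with vehicle − B(transgenic) + B(wild-type).

The gap therefore shrinks if transgenics benefit, but also if wild-type mice are harmed, which steroids can do. Only a positive B(transgenic) demonstrates rescue. Allow roughly fifteen to twenty mice per arm for a large benefit, and more to test whether the benefits differ.

Finally, steroids suppress inflammation directly, so infer an adrenal contribution when rescue agrees with the storage and output measurements. Absent rescue points toward other mechanisms.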